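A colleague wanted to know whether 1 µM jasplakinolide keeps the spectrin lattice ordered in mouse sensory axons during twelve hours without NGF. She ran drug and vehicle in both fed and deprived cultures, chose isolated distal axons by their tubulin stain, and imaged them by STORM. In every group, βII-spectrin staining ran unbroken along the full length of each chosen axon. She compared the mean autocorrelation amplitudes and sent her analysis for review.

A periodicity score describes how spectrin is arranged, but cannot say how much of an axon carries it. That matters when a treatment leaves bare stretches, as jasplakinolide can at 10 µM. Skipping those stretches exaggerates protection, and including them makes absence look like disorder. Her axons, however, were chosen without reference to spectrin and were stained from end to end, so there was nothing bare to skip or include. Her comparison stands for these cultures, and she can report differences in amplitude as differences in order.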